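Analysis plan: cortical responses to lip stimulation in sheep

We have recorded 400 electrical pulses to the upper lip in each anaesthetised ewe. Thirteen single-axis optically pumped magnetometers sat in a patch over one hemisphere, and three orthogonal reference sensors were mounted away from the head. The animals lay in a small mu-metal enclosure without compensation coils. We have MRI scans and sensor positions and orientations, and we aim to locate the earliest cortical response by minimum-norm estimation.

The natural first choice is to filter, regress out the references and stop, since that preserves large peaks. However, the remaining interference can obscure and displace the source. We will therefore provisionally add first-order homogeneous field correction (HFC), which may halve sensor amplitudes while removing proportionally more noise.

After filtering, bad-channel removal and regression, we will stack the n unit orientations into an n × 3 matrix N. Both data and lead field will be multiplied by M = I − N pinv(N), and whitening will use rank n − 3.

Identical channels and trials will also be analysed without HFC. For each version, we will calculate the signal-to-noise ratio, SNR = |peak mean − baseline mean| / baseline standard deviation, at sensors and sources. HFC stays if SNR improves across ewes and the maximum lies plausibly in somatosensory cortex. Smaller peaks alone will not count against it.

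The supporting evidence comes from one human system, and HFC may hurt if interference is weak. We will therefore choose on half the trials and report SNR from the remainder.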